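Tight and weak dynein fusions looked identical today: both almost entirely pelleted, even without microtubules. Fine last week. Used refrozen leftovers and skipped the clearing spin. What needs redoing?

Redo the pelleting assay for both fusions with fresh aliquots and the clearing spin. The refrozen protein most likely aggregated, and aggregates pellet with or without microtubules, so today's run says nothing about affinity. You shouldn't need a new purification if you still have stock that was frozen only once.

1. Thaw an untouched aliquot of each quickly and put it on ice. Dilute to a working stock in assay buffer before clearing, so that anything precipitating at lower salt is removed too.

2. Spin at about 100,000 × g for 10 to 15 minutes at 4 °C, at least as hard and long as the assay spin. Take the supernatant without touching the bottom and remeasure its concentration.

3. If microtubules are scarce, first incubate and spin each fusion alone under assay conditions. Roughly 90% or more should remain soluble.

4. Repeat last week's conditions, typically 1 to 2 µM fusion, with and without microtubules. About 2 to 5 µM polymerized tubulin should separate tight from weak, whereas a large excess can pull down both. Keep 10 to 20 µM taxol in the reactions and any cushion, incubate for 15 to 20 minutes and spin at room temperature.

5. Load equal fractions of supernatant and pellet. Both fusions should stay in the supernatant alone, and clearly more of the tight one should pellet with microtubules.

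If fresh, cleared protein still pellets alone, suspect something the two samples share. Remake the buffer, check its pH and salt, and confirm the rotor, speed and time. If most of the protein disappears in the clearing spin, test some in storage buffer. Staying soluble there points to the assay buffer, while pelleting there too means it is time to repurify.

If the leftovers are all you have, clear them and use what stays soluble for a qualitative comparison, but don't rely on it for a Kd. Snap-freeze the next batch in single-use aliquots with about 10% glycerol.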